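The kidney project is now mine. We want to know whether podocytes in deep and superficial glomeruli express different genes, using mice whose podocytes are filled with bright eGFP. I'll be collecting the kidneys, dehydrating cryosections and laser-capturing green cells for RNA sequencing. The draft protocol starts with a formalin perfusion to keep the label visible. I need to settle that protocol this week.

Formalin would probably cost me RNA, yet freezing alone often leaves little glow. Sucrose perhaps protects the fluorescence. Unfixed brain treated with it keeps bright microglia recognisable through xylene and gives RNA integrity numbers over 8, but kidney is another tissue.

I'll give one mouse RNase-free PBS and then 20% sucrose by perfusion, leave the kidneys overnight in cold 30% sucrose, and freeze them in isopentane at −40 °C. After complete dehydration and drying, I'll count podocytes and measure integrity. Clear cells and a score near 8 or better mean I delete the formalin step.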